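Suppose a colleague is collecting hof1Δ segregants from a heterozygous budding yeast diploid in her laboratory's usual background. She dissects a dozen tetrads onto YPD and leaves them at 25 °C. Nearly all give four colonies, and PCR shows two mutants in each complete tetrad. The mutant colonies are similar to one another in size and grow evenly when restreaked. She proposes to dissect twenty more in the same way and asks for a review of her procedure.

Two confirmed mutants in each complete tetrad, with nearly every tetrad complete, is the observation that settles this review. Half the spores should inherit the deletion, and about half of her colonies have it. Their uniform size and even regrowth also give no sign that she is collecting a few unusual survivors.

The choice of medium does deserve attention with this gene. In W303, hof1Δ spores can all die on YPD at 25 °C although most grow on synthetic glucose medium, so a viable deletion can look lethal. For a first dissection in another background, it is sensible to divide the tetrads between the two media and find out which recovers the mutant better.

Her cross is already past that point. It gives the expected share of uniformly growing mutants on YPD, which leaves no missing class for a second medium to recover. She should dissect the next twenty tetrads onto YPD at 25 °C, genotype them as before and maintain the segregants under the same conditions.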